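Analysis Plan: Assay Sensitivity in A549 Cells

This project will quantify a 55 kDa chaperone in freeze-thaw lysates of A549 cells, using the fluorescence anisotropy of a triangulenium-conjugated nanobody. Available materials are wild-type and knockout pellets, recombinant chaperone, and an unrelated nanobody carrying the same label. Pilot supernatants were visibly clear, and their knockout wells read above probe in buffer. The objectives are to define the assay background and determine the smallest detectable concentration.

Rationale. All performance figures will come from nuclease-treated material. Soluble DNA and RNA escape pelleting and may hinder probe rotation through viscosity or association with the cationic label. A dye with a lifetime near 20 ns reports this slowing as apparent binding. Treating the pilot background as an optical constant could therefore understate the achievable sensitivity.

Preparation. Cells at 50 million per mL will undergo three freeze-thaw cycles in PBS with 0.01% Triton X-100, EDTA-free protease inhibitors and 5 mM MgCl2 to support enzyme activity. A Benzonase-type nuclease will be added for 90 minutes at 37 °C. Lysates will be cleared at 20,000 × g for 20 minutes at 4 °C and read 10 minutes after probe addition.

Verification. The unrelated nanobody will be measured in buffer, treated lysate and lysate held under identical conditions without enzyme. Dose or duration will be increased until background levels off. An immunoblot must show that the chaperone remains full length and soluble; otherwise, digestion will be repeated at a lower temperature. Any remaining elevation will be examined first with probe-free lysate for scatter and autofluorescence, and then for nonspecific binding. Only background that persists will be accepted as the practical floor.

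Calibration. Recombinant chaperone will be spiked below saturation into knockout lysate processed in the same way. Every well will be brought to equal total lysate with knockout material. The unrelated nanobody's reading in a parallel aliquot will be subtracted from each value. This handles residual offset but cannot substitute for digestion, because it restores no dynamic range.

Reporting. The detection limit will be 3.3σ/slope, using the standard deviation σ of digested, target-free blanks and the calibration slope. The difference between mock and treated lysates will be reported as nuclease-sensitive background. No particular reduction is assumed, and none will be attributed to viscosity, since that mechanism has not been established.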